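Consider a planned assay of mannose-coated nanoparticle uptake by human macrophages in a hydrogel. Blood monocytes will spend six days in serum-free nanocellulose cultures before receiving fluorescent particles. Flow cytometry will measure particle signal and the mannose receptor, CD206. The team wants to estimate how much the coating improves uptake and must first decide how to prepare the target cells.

Mean uptake equals f × P + (1 − f) × N, where f is the CD206-positive fraction and P and N are uptake per positive and negative cell. An inert scaffold would leave f unchanged. Yet without cytokines, f is roughly 0.8 in phosphorylated nanocellulose, comparable to M-CSF plus IL-4 on plastic, and about 0.2 in unmodified gel. Gel choice can therefore change apparent targeting. Prepare M2-like targets in phosphorylated gel, checking each preparation against donor-matched plastic with and without cytokines. If it approaches the cytokine control with enough live cells, compare coated and uncoated particles within that lot.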